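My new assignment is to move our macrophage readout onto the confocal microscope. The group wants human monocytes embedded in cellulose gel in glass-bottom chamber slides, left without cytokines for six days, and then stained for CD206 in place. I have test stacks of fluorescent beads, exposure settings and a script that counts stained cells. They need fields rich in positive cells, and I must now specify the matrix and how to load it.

The usual approach is to pick a clear carboxylated gel and thin it until it spreads easily, which sacrifices both induction and support for the cells. Changing the instrument does not change the chemistry that the monocytes meet. At comparable stiffness, phosphate groups give about twice the CD206-positive fraction of carboxylates and about three times that of sulfates.

I will specify phosphorylated nanofibrils at 0.5%. After autoclaving, 380 µL of gel will receive 20 µL of 10× PBS and then 20 µL of concentrated cells, leaving about 0.45% solids. I will load it with a positive-displacement pipette, cover it with three to four volumes of medium, and add half the total volume again on day three.

Only a few donors and one material support this recipe, and my chambers are a further unknown. I will therefore image unstimulated and M-CSF/IL-4 controls for each donor, include a dead-cell stain, and score both intensity and percent positive. A parallel flow sample will show whether poor antibody penetration is hiding positive cells.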